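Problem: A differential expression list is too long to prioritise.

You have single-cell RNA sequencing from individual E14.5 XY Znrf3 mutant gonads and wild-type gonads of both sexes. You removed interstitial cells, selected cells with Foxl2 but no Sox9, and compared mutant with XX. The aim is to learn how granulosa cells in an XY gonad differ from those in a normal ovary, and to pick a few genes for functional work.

Likely cause: The comparison may mix cell types. In these mutants, your filter also admits an enlarged population of feminised supporting-like cells, while granulosa cells are relatively scarce. A difference in composition then looks like altered expression within granulosa cells. Dropping Pax8-high cells is insufficient, because Pax8 is lowest in the supporting-like cells with the most Foxl2.

Remedy: Return to the whole transcriptomes and cluster mutants together with XX and XY controls of the same stage and strain. Annotate granulosa cells, supporting-like cells and uncommitted precursors separately. Use overall profiles, since no known marker gives a clean split and supporting-like cells can score highly on granulosa signatures. Count each type per gonad, then repeat the comparison within granulosa cells, using embryos as replicates. If too few remain, say so.

Verification: When following up genes in sections, co-stain PAX8 with FOXL2 and SOX9, and flag any PAX8 above negative-control background. Avoiding the rete offers no guarantee, as these cells appear to reach the ovarian poles. This staining has not been validated, so let the transcriptomes settle identity.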